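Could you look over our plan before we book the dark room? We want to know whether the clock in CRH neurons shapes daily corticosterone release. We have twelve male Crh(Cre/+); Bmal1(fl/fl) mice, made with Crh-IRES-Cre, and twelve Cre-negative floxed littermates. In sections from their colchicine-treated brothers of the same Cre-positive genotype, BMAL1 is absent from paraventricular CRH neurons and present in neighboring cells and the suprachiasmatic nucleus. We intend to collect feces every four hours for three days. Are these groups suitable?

Yes, go ahead with these groups. One copy of Crh-IRES-Cre can leave BMAL1 in paraventricular CRH neurons, so that normal hormone rhythms falsely suggest a dispensable clock. That problem calls for two Cre copies and homozygous Cre-only controls. Results differ between labs, so each colony needs checking by co-staining, and yours already shows that the protein is gone. You therefore have no reason to breed in a second copy. Keep Cre heterozygous, collect in constant darkness as planned, and compare each mouse's amplitude and peak timing with those of the littermates.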